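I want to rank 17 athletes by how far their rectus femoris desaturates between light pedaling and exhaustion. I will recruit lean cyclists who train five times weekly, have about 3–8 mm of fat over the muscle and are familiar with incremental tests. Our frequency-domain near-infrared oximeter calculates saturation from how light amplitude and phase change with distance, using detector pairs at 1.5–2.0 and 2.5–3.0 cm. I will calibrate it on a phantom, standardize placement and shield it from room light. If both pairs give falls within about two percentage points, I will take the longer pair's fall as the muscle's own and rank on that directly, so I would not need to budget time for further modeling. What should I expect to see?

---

The light crosses skin and fat on its way in and out, so how much of the signal belongs to muscle? Typical sampling depth is at most about half the separation, roughly 9 mm for the short pair and 14 mm for the long. Both reach muscle, but 3 to 8 mm of fat occupies a substantial and very variable share of that depth. Muscle also absorbs strongly, so the photons that return disproportionately include those that traveled through fat.

Doesn't using slopes cancel the surface? It largely removes losses common to both distances, so I am not worried about pigment or thin skin, and shielding handles room light. But a thicker fat layer carries light sideways and changes the amplitude and phase slopes themselves. The usual calculation assumes uniform tissue, which phantom calibration cannot make true.

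Would that reorder the athletes? Fat desaturates little during exercise, so it dilutes the fall. Suppose two riders both truly drop 20 points, with muscle supplying 85 percent of the reading in one and 50 percent in the other. I would record 17 and 10. Among similarly trained cyclists, that gap could rival the real differences. Uneven effort concerns me less, since they know these tests.

Would agreement between the pairs rule this out? They sit only a centimeter apart, cross the same fat and use the same assumption. Layering distorts both the absorption and scattering estimates, so their saturation errors can be similar. Subtracting one fall from the other hides whatever bias they share.

I expect falls that may well agree within two points, yet shrink as fat thickness increases, even in the longer pair. I am fairly sure a direct ranking risks partly ranking leanness. Measure each athlete's fat thickness under the probe by ultrasound, and budget for a two-layer model using that thickness, then rank on the recovered muscle values however closely the pairs agree.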